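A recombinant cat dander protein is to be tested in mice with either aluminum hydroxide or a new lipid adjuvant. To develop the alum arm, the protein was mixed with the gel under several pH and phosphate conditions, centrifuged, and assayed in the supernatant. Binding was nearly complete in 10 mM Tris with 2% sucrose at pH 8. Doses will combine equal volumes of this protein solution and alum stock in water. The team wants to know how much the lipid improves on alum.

An adsorption measurement records only where the protein sits in the tube. The bound fraction is f = 1 − free protein/total protein, so two suspensions can share the same f while differing in their particles and their potency.

The reported advantage is R = response with lipid/response with alum. Anything that weakens alum without lowering f therefore inflates R and passes the screen unnoticed. Low salt can do this. Salt screens particle charge and promotes aggregation, although that explanation for its effect on immunity is unproven. It follows that salt must be set deliberately and potency measured in animals.

1. Calculate the final ionic strength, I = ½Σcz², where c is ion concentration and z is charge. Tris is about half protonated at pH 8, so 10 mM gives roughly 5 mM each of cation and chloride. Thus I = ½(5 + 5) = 5 mM. Sucrose is uncharged, and adding the stock halves I to about 2.5 mM.
2. Bring the final mixture to 140 mM NaCl. With equal volumes, the protein portion must carry 280 mM, or both portions can carry 140 mM. PBS is another candidate, though phosphate competes for the surface.
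3. Remeasure f and check conformational epitopes. Since f does not rank potency, 0.7–0.8 is acceptable. Values below about 0.2 remain a warning.
4. Keep mixing and holding times constant, and monitor size or settling for consistency. No optimal size is established.
5. Fix the aluminum dose and test three antigen doses across a hundredfold range. Select by antibody response, preferably with a functional readout. If only one alum arm fits, use Tris–sucrose with NaCl.
6. Include antigen alone, and estimate R after every immunization because boosting can change it.

The evidence behind 140 mM is narrow, so treat it as a starting point. Watch for desorption or precipitation, and retain a low-salt arm to measure the effect for this protein.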